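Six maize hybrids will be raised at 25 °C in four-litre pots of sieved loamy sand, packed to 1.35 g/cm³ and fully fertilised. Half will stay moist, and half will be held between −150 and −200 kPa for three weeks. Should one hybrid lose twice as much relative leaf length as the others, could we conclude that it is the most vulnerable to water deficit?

Reviewer's comment: The inference treats a procedure as though it moved only the variable it is named after. If the procedure also moves a second variable, and the subjects differ in sensitivity to that, their order can be perfectly repeatable and still describe the wrong trait.

Withholding irrigation lowers water potential, but it also increases the force that a root needs to advance. Obstructed roots slow leaf growth, probably through signals to the shoot. Your worst hybrid might thus have quite ordinary water relations, and later work on its stomata or hydraulics would be misdirected.

The numbers for wheat make this a serious possibility. A loose loamy sand can harden from roughly 0.3 to 1 MPa on drying to −200 kPa, while 0.75 MPa by itself gives shorter leaves and fewer tillers. A moderate drying screen may therefore sort plants chiefly by their sensitivity to impedance. Whether maize sorts that way needs testing.

Please add penetrometer readings in both treatments, and grow all six hybrids in sand columns standing in nutrient solution, with the water table 30 cm below the surface. Load half with about 17 kg on a 14 cm disc, and give the rest foam dummies. Compare stressed-to-control ratios, since plant size can differ greatly between systems. If the same hybrid suffers most, impedance is the likely explanation. Without this, claim only sensitivity to moderate soil drying, and state that vulnerability to water deficit has not been shown.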